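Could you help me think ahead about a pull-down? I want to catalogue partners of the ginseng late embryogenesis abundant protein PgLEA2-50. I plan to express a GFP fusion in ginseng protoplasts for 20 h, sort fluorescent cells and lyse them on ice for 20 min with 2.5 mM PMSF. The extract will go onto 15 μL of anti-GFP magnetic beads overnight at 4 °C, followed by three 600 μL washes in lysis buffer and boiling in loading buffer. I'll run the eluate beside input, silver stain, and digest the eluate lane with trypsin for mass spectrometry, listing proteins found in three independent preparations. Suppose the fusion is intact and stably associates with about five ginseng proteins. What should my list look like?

Suppose the finished catalogue proves mostly wrong, although the bait was recovered, the eluate differed from input and all three preparations agreed. The step those checks cannot see is what each protein bound to. Proteins adhering to beads, antibody or GFP are also enriched, and they recur because the same abundant proteins meet the same surfaces each time.

To spoil a list of five partners, this background need only contribute five proteins. Overnight incubation, three washes in lysis buffer, elution by boiling and sensitive mass spectrometry will probably yield many more. Sorting removes untransfected cells but leaves all the abundant proteins within fluorescent ones.

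The list should therefore contain roughly tens to hundreds of proteins, depending on cell yield. It will include the bait and probably most of its five partners, unrecognisable among ribosomal proteins, chaperones, translation factors, cytoskeletal proteins, metabolic enzymes and, with green tissue, Rubisco. Each preparation needs a parallel GFP-only pull-down with matched sorting, input and handling and similar expression. Candidates should be chosen by quantitative enrichment over that control, then confirmed by reciprocal pull-down. Shortening binding to one or two hours should also reduce background.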